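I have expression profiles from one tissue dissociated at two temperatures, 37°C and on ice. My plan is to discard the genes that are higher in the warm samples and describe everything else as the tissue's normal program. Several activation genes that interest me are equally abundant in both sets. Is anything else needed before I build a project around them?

Yes, because those genes could have been induced twice over. Ice slows transcription but can leave heat shock and cold-specific responses running. How much this matters is poorly established, so treat their origin as unresolved and test your tissue.

Add 10 mM 4-thiouridine to replicate warm and cold dissociations for about 30 minutes, away from light. Include unlabeled dissociations to check background and effects on expression. If possible, also label intact animals for equally long and homogenize the tissue directly.

Treat extracted RNA for 15 minutes at 50°C with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate, quench with DTT, and sequence. Count T-to-C changes of quality 20 or better, masking positions with over 25% mismatches or under ten reads. For each gene, divide by reference T bases sequenced, and flag rates at least five standard deviations above the mean across genes.

Strong labeling specific to dissociation indicates induction, whereas labeling shared with intact animals may reflect rapid turnover. Incorporation is incomplete, so an unlabeled molecule may still be new.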